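Excluding CD14-positive cells in flow cytometry is meant to clear monocytes from a T cell count. It serves well in blood. In human liver, however, some true CD8 T cells carry CD14, probably picked up from myeloid neighbours, and these strong cytokine producers are discarded too.

Sequence typing is meant to confirm that Staphylococcus aureus recovered from a mouse is the strain administered. Because it reads only seven conserved genes, bacteria already living in the animal can match, making failed colonisation look successful. Both methods treat a shared trait as the property of one group.

Consider a worked case.

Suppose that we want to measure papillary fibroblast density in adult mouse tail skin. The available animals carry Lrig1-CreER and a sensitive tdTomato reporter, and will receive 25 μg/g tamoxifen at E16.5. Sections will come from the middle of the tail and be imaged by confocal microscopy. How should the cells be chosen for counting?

Counting everything red would again let a single trait establish identity, admitting any other population that has it. The reporter corresponds to CD14 or the sequence type, and labelled deep fibroblasts to the liver T cells or resident bacteria. Papillary numbers would come out too high.

In back skin, efficient E16.5 induction is not confined to upper dermis. It marks abundant dermal sheath cells, reticular fibroblasts and occasional Sca1+ cells among the adipocytes, although sparse induction marks mainly arrector pili and dermal papilla. The reason is unresolved, and for tail this remains a suspicion. Test it in a pilot litter with uninduced controls. Outline the compartments with the red channel hidden, keeping sheath separate, then divide red PDGFRα+ cells by all PDGFRα+ cells in each. For papillary density, count only fibroblasts within the papillary outline.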